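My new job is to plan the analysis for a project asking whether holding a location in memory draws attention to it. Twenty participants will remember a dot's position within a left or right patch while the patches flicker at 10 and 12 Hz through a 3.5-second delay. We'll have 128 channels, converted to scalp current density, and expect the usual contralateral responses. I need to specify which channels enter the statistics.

It's tempting to take the biggest responders, but I'd be using a map of size to locate a difference. That works if the map keeps its shape between conditions. A hill can get wider without getting taller, and someone watching the top would see nothing.

My hill is each patch's response. Attention effects can turn up ipsilateral to a flickering stimulus, across the midline from its peak, though widening is only a guess at why. So peak channels, even picked from pooled trials, might have me conclude that memory doesn't recruit attention when it does. I can't just swap sides, either, because contralateral gain happens too.

I'll specify all 128, with a cluster-based permutation test on remembered-side minus other-side power for each patch. That means about seven neighbours per channel, crossing the midline, and summing adjacent same-sign t-values that pass p < .05. I'll compare those sums with the largest absolute sums from 2,000 random sign flips of participants' whole maps, correcting for both tags. Since spontaneous alpha is stronger ipsilateral to the attended side, I'll also require a narrow peak at the tag, relative to adjacent frequency bins, before calling any cluster stimulus-driven.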